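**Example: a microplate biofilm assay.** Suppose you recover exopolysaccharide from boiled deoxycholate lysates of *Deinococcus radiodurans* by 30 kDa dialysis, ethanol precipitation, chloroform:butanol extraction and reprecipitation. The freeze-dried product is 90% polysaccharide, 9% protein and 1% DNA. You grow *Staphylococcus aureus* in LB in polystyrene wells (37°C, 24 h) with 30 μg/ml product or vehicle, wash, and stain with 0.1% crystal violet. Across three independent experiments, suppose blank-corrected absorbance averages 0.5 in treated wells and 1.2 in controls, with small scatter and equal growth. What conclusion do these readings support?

Crystal violet stains the cells and matrix that remain after washing, so absorbance tracks attached biomass. Because growth was equal, a lower reading reflects less biofilm formation by a population of the same size.

The product is not pure, so could its protein or DNA be responsible? At this dose, the wells receive 27 μg/ml polysaccharide, 2.7 μg/ml protein and 0.3 μg/ml DNA. That much protein could matter if it were an active nuclease or protease, but it has been boiled with detergent and extracted with chloroform:butanol, which should leave very little enzyme activity. As inert material, it is minor beside the roughly 15 mg/ml of peptides and yeast extract in LB. The DNA is also a trace, and extracellular DNA generally supports staphylococcal biofilms. Neither is a likely explanation for so large a drop.

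The readings support the conclusion that the exopolysaccharide preparation inhibits *S. aureus* biofilm formation by about 58% (1 − 0.5/1.2) without inhibiting growth, with the polysaccharide very probably the active component.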